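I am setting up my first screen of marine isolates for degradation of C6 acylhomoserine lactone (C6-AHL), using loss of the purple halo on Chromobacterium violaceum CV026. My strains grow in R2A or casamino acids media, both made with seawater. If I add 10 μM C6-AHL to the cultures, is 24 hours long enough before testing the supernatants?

The timing is fine, but change the liquid first. Both media can wipe out the CV026 response with no bacteria present, so all your strains could look like degraders. Grow them as usual, spin down 0.5 mL, wash away the medium, and resuspend in 0.5 mL of phosphate-buffered saline containing 10 μM C6-AHL. Shake at 30°C for up to 24 hours, then test the supernatants. Carry a cell-free tube of that buffer and AHL through every step, and trust halo loss only if this tube still gives clear purple.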